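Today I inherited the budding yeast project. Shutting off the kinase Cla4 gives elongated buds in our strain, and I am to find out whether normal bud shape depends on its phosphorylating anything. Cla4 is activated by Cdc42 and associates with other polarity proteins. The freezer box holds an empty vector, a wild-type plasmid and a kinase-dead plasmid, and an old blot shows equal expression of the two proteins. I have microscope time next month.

Above all, I need a second way of making Cla4 inactive, through a different domain. If the freezer mutant leaves buds elongated, I will not know whether it lost only catalysis or also a shape its partners recognize. The blot cannot tell me, and another active-site change might repeat the damage.

I will try single substitutions at direct Cdc42 contacts in the binding domain. Replacing the whole motif could disrupt contacts between domains. Even a small change might release autoinhibition or mislocalize the protein, so I must measure activity and check localization. I will also remove the kinase domain while keeping the entire regulatory region.

Each construct goes into the shutoff strain at matched levels, and gets one entry for kinase activity and one for bud shape. If any inactive version restores round buds, that outweighs the failures, once I have looked hard for leftover activity. Fragment rescue in a deletion strain would convince me more. If none rescues, I can call a catalytic requirement plausible, though unproven. With only the freezer mutant failing, I would have to report the question as unresolved.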